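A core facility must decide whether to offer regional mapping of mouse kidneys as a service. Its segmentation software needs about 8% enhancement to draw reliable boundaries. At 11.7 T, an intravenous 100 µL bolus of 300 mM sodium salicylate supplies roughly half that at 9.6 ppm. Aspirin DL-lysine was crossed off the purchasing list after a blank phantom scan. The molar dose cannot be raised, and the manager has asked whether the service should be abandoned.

Question 1. Do these data justify abandoning the service?

No. That conclusion treats injected salicylate as the most signal a given dose can provide. Aspirin is invisible in a phantom, but a mouse hydrolyzes it within minutes. Its kidney contrast can climb faster and reach roughly triple the level, seemingly because delivery outweighs the activation delay. That could clear the software's threshold.

Question 2. What measurement should precede the decision?

Compare fresh aspirin DL-lysine with sodium salicylate in vivo at the existing volume and molarity, once this high dose is shown to be tolerated. Follow ST = 1 − Mz/M0, where Mz is saturated at +9.6 ppm and M0 is unsaturated, for 60–70 minutes. Subtract baseline and test segmentation at 30–40 minutes, when both agents peak. Both look poor in the first few minutes.

Question 3. What can the manager promise clients?

The manager can promise only what that pilot supports. The expected gain is approximate, has little replication and concerns healthy mouse kidneys. Diseased kidneys and other organs need their own checks.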